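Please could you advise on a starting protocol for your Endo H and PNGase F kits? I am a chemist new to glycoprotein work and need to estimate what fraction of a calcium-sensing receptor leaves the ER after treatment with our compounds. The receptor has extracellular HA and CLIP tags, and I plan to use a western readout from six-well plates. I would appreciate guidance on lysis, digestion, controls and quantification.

Measure the Endo H-resistant fraction, which represents receptor that has reached the Golgi. Use an anti-SNAP antibody that recognizes CLIP, since anti-HA can miss mature HA-CLIP receptor, possibly even after digestion, and underestimate ER exit. Your construct may be unaffected, but use anti-HA only if both antibodies give matching patterns on identical lysates.

Lyse each well in 150 µL cold RIPA with protease inhibitors and 10 mM iodoacetamide for 30 minutes, then centrifuge. Denature 60 µg of supernatant protein in reducing denaturation buffer at 37°C for 30 minutes, since boiling aggregates receptors.

Split into no-enzyme, Endo H and PNGase F reactions, following the kits' buffer and enzyme amounts. PNGase F needs 1% NP-40 to counteract SDS. Digest for two hours at 37°C, run a 6% gel and blot for CLIP. Include vehicle-treated and untransfected cells.

Expect roughly 160 kDa (immature) and 180 kDa (mature), including tags. PNGase F should collapse both; otherwise, digest longer. In the Endo H lane, divide resistant by total receptor signal (resistant plus sensitive), using unsaturated images from three independent experiments.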